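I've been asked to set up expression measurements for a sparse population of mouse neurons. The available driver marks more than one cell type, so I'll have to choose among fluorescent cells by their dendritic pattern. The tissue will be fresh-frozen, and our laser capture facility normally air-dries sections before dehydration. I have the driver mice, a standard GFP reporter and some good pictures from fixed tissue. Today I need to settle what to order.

I should order Cre-dependent ChR2-YFP or eNpHR3.0-YFP, checking that no 2A or IRES interrupts the fusion. Attached to a multipass transmembrane protein, YFP keeps outlining dendrites through air-drying, ethanol and xylene. My ordinary GFP would be gone within minutes, probably draining from cells damaged by freezing. Those fixed pictures can't warn me about that.

I'll aim to label about 10% of cells so their branches stay separate. My trial run will use unfixed 10–12 µm sections, five minutes of drying, 30 seconds each in 75%, 95% and 100% ethanol, and a minute of xylene. Then I'll see whether I can classify cells at 40×. I need that check because the tissue evidence is qualitative and confined to dentate gyrus. I also need to consider whether an opsin could alter my transcripts.

If the job shrinks to finding labeled somata, I'll hold the order. EGFP and tdTomato can survive fresh embedding with sections kept frozen until quick dehydration, so I'd test our current mice that way first.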